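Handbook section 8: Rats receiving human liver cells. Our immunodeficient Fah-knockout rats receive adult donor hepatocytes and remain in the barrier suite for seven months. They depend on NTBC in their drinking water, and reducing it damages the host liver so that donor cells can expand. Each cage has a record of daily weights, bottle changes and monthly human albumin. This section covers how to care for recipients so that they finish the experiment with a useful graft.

1. Calibrate each new colony in small untransplanted groups, because the supporting evidence is sparse. Choose an injurious concentration that prolongs survival, then the longest repeatable phase, judged by survival, enzymes and fibrosis.
2. Keep stock on 5 mg/L NTBC to protect the liver.
3. On day −14, inject retrorsine intraperitoneally at 30 mg/kg so that host cells cannot outgrow the graft. Verify suppression with Ki67 during calibration.
4. **From day −7, repeat 7 days at 0.2 mg/L and 4 days at 5 mg/L, writing every date on the cage card.** Waiting for weight loss, as with mice, risks late rescue because rats can hold their weight despite severe injury. The low dose is itself lethal if continued.
5. On day 0, deliver 2.5 million hepatocytes by the portal vein to seed the liver.
6. Rescue early or apply humane endpoints for weight loss or illness, but never postpone protection. Two extra days per phase can cost half a cohort.
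7. Track human albumin and stain whole sections from three lobes, because some grafts stall.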